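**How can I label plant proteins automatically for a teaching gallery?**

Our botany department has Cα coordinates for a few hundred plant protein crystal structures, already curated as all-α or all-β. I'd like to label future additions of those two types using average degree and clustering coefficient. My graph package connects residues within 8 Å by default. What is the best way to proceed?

**Accepted answer**

Override that default. It gives sheets plenty of triangles, masking the clustering that distinguishes helices at shorter range. Your two descriptors become useful near 5.5 Å, but fail again by 5.0 Å, where the graph is almost a bare chain.

Loop over radii from 5.0 to 8.5 Å, most densely between 5 and 6, without deleting consecutive-residue edges. Fit a logistic classifier on both descriptors each time, and keep the best training radius. Validate on plant protein families excluded from fitting, and note how little the radius can shift before performance drops.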